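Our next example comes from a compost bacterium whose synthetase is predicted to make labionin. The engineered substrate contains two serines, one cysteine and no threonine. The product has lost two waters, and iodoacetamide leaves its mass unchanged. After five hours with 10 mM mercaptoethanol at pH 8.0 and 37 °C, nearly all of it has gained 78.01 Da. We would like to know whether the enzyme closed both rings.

Ordinarily, we would say that thiol uptake reveals a leftover dehydroalanine. When would that mislead us? It can do so when a dehydrobutyrine sits inside the ring beside labionin's central residue. Cyclization can make that normally sluggish residue reactive enough that a finished product labels heavily.

But dehydrobutyrine comes from threonine, and this substrate has none. We can therefore do the ordinary bookkeeping.

Two water losses give two dehydroalanines. Cysteine attacks one of them. If the resulting enolate attacks the second, we get labionin, and no acceptor remains. If the enolate is protonated instead, we get lanthionine and one surviving dehydroalanine. These products weigh the same, but only the latter can add mercaptoethanol to gain 78.01 Da.

The iodoacetamide result tells us that the cysteine is tied up, and the single adduct tells us that one acceptor survived. So assign the main product as lanthionine plus dehydroalanine, and confirm the cross-link in the routine way, by hydrolysis, derivatization and LC-MS. In most of this material, the second ring did not close.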